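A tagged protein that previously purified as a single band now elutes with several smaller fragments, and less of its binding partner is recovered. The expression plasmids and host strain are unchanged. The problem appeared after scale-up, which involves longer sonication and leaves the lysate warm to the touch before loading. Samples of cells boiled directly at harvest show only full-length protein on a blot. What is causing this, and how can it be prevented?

The most likely cause is proteolysis after lysis, encouraged by the warm lysate and longer handling. The boiled cells show that the protein is intact at harvest. Heating partly unfolds it and speeds up host proteases, and fragments that retain the tag then co-purify. Clipping of the binding region would explain the lower partner recovery, although heat may also dissociate the complex or aggregate the partner directly.

Temperature control is the main fix. Resuspend in about 5 to 10 mL of cold buffer per gram of cells, and sonicate in portions of the size that worked before, in a metal beaker in an ice-water slurry. Start with 5 seconds on and 10 to 15 seconds off, check with a thermometer, and pause as needed to stay below 10 °C. For bacteria, lysozyme at 0.2 to 1 mg/mL and a nuclease with 1 to 2 mM magnesium reduce the sonication needed. A prechilled high-pressure homogeniser is better for routine large preparations.

Check that the inhibitors were scaled up too. Add a protease inhibitor cocktail and 1 mM PMSF immediately before lysis, since PMSF decays quickly in water. EDTA at 1 mM helps against metalloproteases, but omit it with standard nickel resin, a metal-dependent complex or during nuclease treatment. Clarify and load promptly at 4 °C, using batch binding for 30 to 60 minutes if the larger volume makes loading slow.

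To confirm the cause, split one harvest between the current and cold procedures. Take samples after sonication, clarification and elution, boil them immediately in SDS buffer, and blot for both proteins, including the pellets. The first appearance of fragments identifies the step responsible, while full-length partner in the pellet points to heat aggregation.

If some clipping persists, follow the affinity step immediately with ion exchange or size exclusion to remove proteases and fragments. A second tag on the partner or at the opposite terminus lets you select for the assembled complex or full-length protein, respectively.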